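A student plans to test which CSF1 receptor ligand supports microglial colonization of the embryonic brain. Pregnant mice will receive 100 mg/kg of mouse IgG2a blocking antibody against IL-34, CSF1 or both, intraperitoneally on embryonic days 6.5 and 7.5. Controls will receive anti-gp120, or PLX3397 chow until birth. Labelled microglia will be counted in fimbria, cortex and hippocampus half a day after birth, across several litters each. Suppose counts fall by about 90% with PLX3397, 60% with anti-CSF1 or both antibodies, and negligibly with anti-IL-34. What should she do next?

Let's imagine she concludes that CSF1 matters and IL-34 doesn't, and turns out to be wrong. Which step could have failed unseen? PLX3397 shows that the cells can be depleted, and anti-gp120 shows that IgG alone is harmless, but neither shows that each ligand stayed blocked.

We stop injecting at day 7.5 and count about twelve days later, whereas the chow continues until birth. Could the antibody have gone? With a half-life of roughly a week, we'd expect something like a quarter of a very large dose to remain, and maternal IgG transfer increases late in gestation. The 60% loss with anti-CSF1 also shows that this schedule can work. Total delivery failure is therefore unlikely, but partial blockade or some recovery could readily explain 60% versus 90%. We shouldn't read that gap as evidence of a third ligand, particularly as PLX3397 also inhibits KIT.

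Could anti-IL-34 simply be inactive? Its null result would look identical, and the combination wouldn't expose it. It shares the isotype and route of the antibody that worked, so we'd need a fault specific to that reagent. That is possible but not the likeliest explanation, and it couldn't undo the positive CSF1 result.

Our working conclusion is that CSF1 is the main ligand needed to establish microglia by birth, with no detectable IL-34 contribution under this regimen. Next, she should repeat the antibody arms with dosing continued through gestation, measure antibody in fetal brain, and confirm that the anti-IL-34 lot works, for example by depleting adult cortical microglia. Adding a count around day 12.5 would separate reduced initial colonization from later failure to expand or survive. We'd expect CSF1 to remain dominant, with depletion perhaps moving closer to the PLX3397 level.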